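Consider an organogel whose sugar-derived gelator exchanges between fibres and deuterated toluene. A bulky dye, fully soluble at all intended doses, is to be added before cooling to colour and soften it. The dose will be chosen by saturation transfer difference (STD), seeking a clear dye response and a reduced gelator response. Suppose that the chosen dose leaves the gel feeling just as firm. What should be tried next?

Poor dye solubility is the obvious suspect, but the doses lie within its soluble range.

The questionable step is applying a competition argument to a self-assembled solid. Competition requires a fixed stock of sites, and such a solid can acquire more by taking in new material. Its exchange signals can weaken without anything being expelled, probably because molecules stay bound longer.

The dye may thus be joining the fibres, in which case raising the dose could be useless or counterproductive. Bulky, visibly exchanging additives can do this in an amino acid hydrogel, where gelator STD can fall whether stiffness rises, holds or drops. For an organogel, the possibility needs testing.

The next step is to locate both components, since STD cannot be read without that knowledge. Quantify dissolved gelator in fully relaxed proton spectra against a coaxial standard, alongside a dye-free gel of equal gelator content. Record carbon-13 cross-polarisation magic angle spinning spectra with the solvent retained. If the dye gives broad peaks and more gelator is solid, suspect co-assembly, measure the modulus, and seek another additive that raises dissolved gelator.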